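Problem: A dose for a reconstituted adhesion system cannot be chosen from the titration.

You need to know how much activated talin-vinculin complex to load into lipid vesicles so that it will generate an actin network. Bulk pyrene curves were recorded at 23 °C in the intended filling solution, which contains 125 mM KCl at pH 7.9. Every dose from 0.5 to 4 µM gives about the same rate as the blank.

Most people would first add more complex, or replace it with another nucleator. Either decision would rest on a buffer that can hide the activity. Cellular amounts of salt weaken charge-based binding, and this solution lacks the warmth and lower pH that help actin assemble. Correct the conditions before choosing a dose.

1. Remake the filling solution with 100 mM KCl, bring it to pH 7.0 at 37 °C, and confirm that temperature in the cuvette.
2. Try actin alone at 1.5–2.5 µM, using less if the lag is too brief to resolve.
3. Repeat the titration, plotting maximum slope divided by the blank's maximum slope.
4. Verify the same batch at 20 °C, pH 7.8 and 25 mM KCl against a separate blank. Failure in both buffers points to damaged or incompletely activated protein.
5. Pick the dose from the warm titration, and keep the vesicles under those same conditions.

If the design requires more than 100 mM KCl, test that directly, as activity there is not established. If it includes profilin, titrate again and expect much weaker nucleation.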